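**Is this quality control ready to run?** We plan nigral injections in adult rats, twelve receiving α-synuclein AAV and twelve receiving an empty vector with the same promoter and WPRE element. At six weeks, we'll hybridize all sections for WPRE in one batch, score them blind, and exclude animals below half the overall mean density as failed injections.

**Best answer:** You're assuming that equal input yields equal product in both groups. When cells make that product, the experimental difference can alter its yield. Degrading certain gene-activating cofactors, for example, can raise an introduced protein's level at an unchanged inducer dose, possibly concealing weaker chromosome binding.

Your product is RNA, and the empty vector's untranslated version probably stays nuclear or disappears faster. Your rule could therefore discard properly injected controls.

Drop the shared cutoff. Expect weaker, punctate signal from the empty vector and filled cells from α-synuclein, even as it kills neurons. Use pilot and uninjected sections to choose a threshold that detects lone puncta, then judge injections by how much of the nigra falls inside the labeled territory. Investigate absent or misplaced labeling, and quantify delivery, if needed, from vector DNA sampled before degeneration.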